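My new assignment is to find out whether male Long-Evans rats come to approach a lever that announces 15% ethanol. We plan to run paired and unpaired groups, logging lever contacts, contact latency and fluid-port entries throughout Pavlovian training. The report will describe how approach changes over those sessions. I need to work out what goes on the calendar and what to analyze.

Do I need four nose-poke days at the end? Those matter when claiming that an ethanol cue reinforces a new action, because an initial test can miss a preference that sign-trackers show on some later days. But my report concerns approach alone, which the training records measure directly.

I'll compare the groups' contacts, latencies and port entries across sessions, allowing for repeated measurements. Since cue-driven behavior differs among labs, I'll also look at our individual learning curves. The calendar gets the ordinary training schedule and nothing more.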